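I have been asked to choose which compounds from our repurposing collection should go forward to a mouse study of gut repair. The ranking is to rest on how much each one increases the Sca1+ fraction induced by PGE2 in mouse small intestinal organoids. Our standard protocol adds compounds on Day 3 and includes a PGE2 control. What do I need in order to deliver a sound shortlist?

My shortlist could omit a real enhancer. Melatonin at 500 µM enhances PGE2 in these organoids after Day 1 pretreatment but not Day 3 pretreatment, while PGE2 alone works either way. Our control would give me no warning. I don't know whether our compounds behave similarly, so I'll pretreat on Day 1, follow with 500 nM PGE2, and include melatonin as a reference. Using controls of the same age, I'll rank by how far each combination's increase exceeds the summed separate increases. Nothing gets cut on Day 3 data alone.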